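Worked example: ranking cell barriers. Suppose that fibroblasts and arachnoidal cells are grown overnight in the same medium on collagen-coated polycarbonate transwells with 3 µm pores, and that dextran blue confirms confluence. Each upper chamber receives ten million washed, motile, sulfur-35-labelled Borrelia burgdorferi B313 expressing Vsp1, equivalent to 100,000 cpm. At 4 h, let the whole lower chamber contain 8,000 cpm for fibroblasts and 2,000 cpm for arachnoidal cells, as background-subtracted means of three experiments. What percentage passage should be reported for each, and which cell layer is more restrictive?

If I imagine this ranking turning out wrong despite good confluence checks, I first look at what the counter detects. It sees sulfur-35, whether or not that is still inside a spirochete, and dextran blue cannot tell me whether labelled amino acids or shed proteins crossed instead. To erase the ranking, soluble label would need to contribute 6,000 cpm more beneath the fibroblasts, or 6% of the input. The bacteria are washed and motile, their label should be mostly in protein, and the incubation lasts only four hours. Both layers also receive the same inoculum in the same medium. I would allow for a little released label, which matters proportionally more for the lower value, but I have no reason to expect enough to create a fourfold difference.

Working back another step, I wonder whether bacteria crossed the cells but stayed in the filter. Borrelia are long but only about 0.3 µm wide, so motile organisms can pass through 3 µm pores, and both inserts have the same membrane and coating. Unequal filter retention would have to hide three quarters of the arachnoidal passage relative to the fibroblasts, which seems unlikely. Bacteria held by the cells themselves are part of the restriction I want to measure.

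Neither possibility gives me a good reason to reject the direct calculation. The counts are background-subtracted and cover the whole lower chamber, so I need no volume correction. I would report 8% passage for fibroblasts (8,000/100,000) and 2% for arachnoidal cells (2,000/100,000) at 4 h. At about 100 bacteria per cpm, these correspond to roughly 800,000 and 200,000 organisms. The arachnoidal layer is more restrictive, allowing one quarter as much passage under these conditions.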